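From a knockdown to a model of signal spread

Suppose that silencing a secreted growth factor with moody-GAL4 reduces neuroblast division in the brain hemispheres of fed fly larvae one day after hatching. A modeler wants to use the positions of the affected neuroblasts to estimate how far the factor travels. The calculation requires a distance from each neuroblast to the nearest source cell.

The customary choice is to measure from the subperineurial layer, but that overlooks candidate sources inside the brain. At this stage, moody-GAL4 labels close to half of neuropil glia besides most subperineurial glia, and in all likelihood silences the gene in both.

Before fitting, map a nuclear reporter against Repo in about ten identically reared hemispheres, classifying glia by position before scoring their labeling. Then fit the model with each substantially labeled population as the source, separately and together. Report the resulting span of distances, naming the source assumed for each.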